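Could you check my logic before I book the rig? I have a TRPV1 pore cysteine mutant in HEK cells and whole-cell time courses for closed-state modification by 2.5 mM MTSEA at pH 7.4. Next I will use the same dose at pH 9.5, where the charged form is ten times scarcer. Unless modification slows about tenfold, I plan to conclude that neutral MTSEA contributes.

That rule could mislead you, because charged MTSEA alone might give only twofold slowing. At 2.5 mM the rate may be near a ceiling, possibly set by slow exposure of the cysteine, which more thiolate would not lift.

Add 0.1 mM recordings at both pH values. Plot the four time constants against inverse charged concentration, then against inverse neutral concentration, without forcing either fit through zero. Prefer the form that orders all four along one rising line. A positive intercept estimates the shortest attainable time constant. This behavior has little testing across sites, so let your dilution decide.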